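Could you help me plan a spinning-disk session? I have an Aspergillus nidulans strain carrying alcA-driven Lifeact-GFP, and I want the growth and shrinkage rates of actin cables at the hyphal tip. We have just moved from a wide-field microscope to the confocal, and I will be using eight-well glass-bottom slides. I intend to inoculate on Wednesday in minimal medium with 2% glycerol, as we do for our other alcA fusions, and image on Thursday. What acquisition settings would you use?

Change the medium first. Glycerol derepresses alcA enough for Lifeact to stabilize cables, so any microscope will show elongation about sixfold too slow, even in a strain that forms normal colonies.

Grow overnight at 28°C in minimal medium with 2% threonine plus 0.01% glucose, and image in that medium. The inducer with a trace of repressor gives less Lifeact than glycerol does, largely restoring dynamics. Pipette carefully, since 0.1% glucose nearly abolishes the signal and threonine alone swells the tips.

The recipe has only limited, wide-field support, so use your wells to try several glucose concentrations around 0.01%. Hold inoculum, volume and growth time constant, and take the dimmest condition you can track.

Acquire every 100–200 ms for 30–60 s. For cables staying in focus, divide length change by time, separately for growth and shrinkage. Expect roughly 0.4–0.6 µm/s and lengths of 2–5 µm. If you see long meshes or rates near 0.1 µm/s, add slightly more glucose. To check for remaining slowing, image a separate alcA GFP-tropomyosin strain grown in 2% glycerol.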